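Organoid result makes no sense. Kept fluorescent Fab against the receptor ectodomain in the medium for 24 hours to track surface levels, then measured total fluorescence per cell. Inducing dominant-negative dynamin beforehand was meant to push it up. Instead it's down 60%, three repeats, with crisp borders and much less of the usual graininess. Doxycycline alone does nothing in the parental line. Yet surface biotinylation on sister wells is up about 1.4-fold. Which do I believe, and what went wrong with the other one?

Believe the biotinylation. Your Fab probably worked too, but over 24 hours it measured surface receptor plus everything the cells had internalized. Each round of endocytosis brings in more dye, which can persist in endosomes and lysosomes after the receptor is degraded. That was your graininess. Blocking dynamin removes much of this large internal pool, so total fluorescence falls even as surface receptor rises. The crisp borders fit that nicely.

You can check using your existing images. Segment the borders with an independent membrane or actin marker if you have one, and measure border and interior separately. Expect a large interior drop and a steady or modestly brighter border, though nearby endosomes will inflate the control values.

Next time, induce as usual, then label with saturating Fab for 30 to 60 minutes on ice, wash cold and image promptly. Free the organoids from the matrix first so the Fab gets in, and include excess unlabeled Fab to define background. If penetration is uneven, dissociate gently, stain cold and use flow cytometry with a viability dye, checking that the epitope survives dissociation.

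An acid wash after the 24-hour incubation would confirm the explanation, since it should strip most of the signal from induced cells and much less from controls. For the biotinylation, just make sure a cytosolic protein is absent from the pulldown.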